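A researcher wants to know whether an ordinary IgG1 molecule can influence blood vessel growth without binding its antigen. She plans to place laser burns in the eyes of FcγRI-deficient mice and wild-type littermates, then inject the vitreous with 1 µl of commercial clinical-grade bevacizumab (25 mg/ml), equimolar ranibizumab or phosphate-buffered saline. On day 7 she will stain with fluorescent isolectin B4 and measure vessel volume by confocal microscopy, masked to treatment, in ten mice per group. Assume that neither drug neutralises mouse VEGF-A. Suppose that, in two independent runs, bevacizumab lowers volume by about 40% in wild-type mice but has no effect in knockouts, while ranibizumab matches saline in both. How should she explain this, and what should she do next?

Let's lay out the pattern. Neither drug neutralises mouse VEGF-A, only bevacizumab has an Fc, and its effect disappears without FcγRI, which can bind human IgG1. What else could produce that?

First, we inject trehalose and polysorbate 20 along with the antibody, so saline is an imperfect vehicle control. But ranibizumab contains both, albeit at different concentrations, and does nothing. An excipient would also have to act only through FcγRI, which is unlikely.

Second, agitation or syringe silicone can aggregate IgG, and aggregates cross-link Fc receptors. Fresh clinical material is overwhelmingly monomeric, and FcγRI binds monomer well. Trace aggregates could contribute, but the effect would still be Fc-dependent.

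Third, isolectin B4 also stains macrophages and activated microglia, the very cells carrying FcγRI. Could we be measuring fewer of those? They would have to supply at least 40% of the control volume and largely vanish. At day 7 the stained lesion should be mainly vascular, so a partial contribution is more plausible.

Our best explanation is therefore that bevacizumab suppresses vessel growth through its Fc and FcγRI, independently of VEGF neutralisation. Next, we test an irrelevant human IgG1 and isolated Fc against matched formulation buffer in both genotypes, using monomer-checked material and confirming vessels with CD31 or perfused dextran. Both should work only in wild types, while an Fc-silenced version should fail. That would establish that antigen binding is unnecessary.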